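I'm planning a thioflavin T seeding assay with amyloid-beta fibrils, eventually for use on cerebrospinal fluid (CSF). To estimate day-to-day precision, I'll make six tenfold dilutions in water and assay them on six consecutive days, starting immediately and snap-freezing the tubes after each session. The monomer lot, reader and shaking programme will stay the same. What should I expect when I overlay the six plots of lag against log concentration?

Your repeats draw on the same tubes, so each day's material has been through more than the last. When a treatment that can alter activity accumulates like that, it produces a trend, which a precision calculation will count as noise.

Your first plate sees unfrozen dilutions, your second sees one thaw and your last sees five. With recombinant alpha-synuclein in water, one cycle can bring lags markedly forward and five bring them further, most strongly in the weakest dilutions. The fibrils may be splitting into more growing ends. I can't promise that amyloid-beta follows suit, but I'd suspect that your lines will drop and flatten through the week. You could then blame the assay for poor precision, or adopt a late curve that underestimates unknowns.

For precision, dilute afresh each day from a single-use aliquot of concentrate. Test freezing separately by placing zero-, one- and five-cycle series on the same plate, with replicates and unseeded wells, in three independent experiments. Do this in seed-negative CSF as well, where alpha-synuclein shows no obvious freezing effect, because an answer for one diluent needn't hold for another.

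CSF's own influence on alpha-synuclein runs in opposite directions in different laboratories. Before moving to specimens, add one amyloid-beta dose to several donors' negative CSF alongside water, and take quantities across donors as estimates only.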